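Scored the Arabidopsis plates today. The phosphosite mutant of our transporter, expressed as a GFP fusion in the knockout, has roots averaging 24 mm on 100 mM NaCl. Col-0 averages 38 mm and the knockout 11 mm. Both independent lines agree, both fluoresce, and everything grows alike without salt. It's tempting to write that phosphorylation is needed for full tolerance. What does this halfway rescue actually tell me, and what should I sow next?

It tells you the mutant fusion retains some function, restoring about half the lost root growth. You can't yet attribute the shortfall to the phosphosite, because a wild-type GFP fusion might rescue only halfway too. The tag, promoter or expression level could each do that, and two agreeing lines mainly argue against an insertion effect.

The key thing to sow is the knockout carrying the wild-type fusion in the same vector, ideally two or three lines with expression matching your mutants. Grow them beside both mutant lines, Col-0 and the knockout. Transfer four- or five-day-old seedlings to 0, 75, 100 and 125 mM NaCl, mark the root tips, and measure new growth after a week, using about 20 seedlings per line and dose across at least three plates. Compare protein levels by anti-GFP blot and localisation by confocal. If those lines don't exist, sow knockouts for dipping now.

If the wild-type fusion reaches Col-0 length at comparable expression, the residue matters. If it also stops near 24 mm, suspect the construct and try untagged genomic versions. To implicate phosphorylation itself, you'd want evidence that the site is phosphorylated in plants, with a phosphomimetic as useful support.

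For now, you can write that "the phosphosite mutant fusion partially complements the knockout's salt sensitivity."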